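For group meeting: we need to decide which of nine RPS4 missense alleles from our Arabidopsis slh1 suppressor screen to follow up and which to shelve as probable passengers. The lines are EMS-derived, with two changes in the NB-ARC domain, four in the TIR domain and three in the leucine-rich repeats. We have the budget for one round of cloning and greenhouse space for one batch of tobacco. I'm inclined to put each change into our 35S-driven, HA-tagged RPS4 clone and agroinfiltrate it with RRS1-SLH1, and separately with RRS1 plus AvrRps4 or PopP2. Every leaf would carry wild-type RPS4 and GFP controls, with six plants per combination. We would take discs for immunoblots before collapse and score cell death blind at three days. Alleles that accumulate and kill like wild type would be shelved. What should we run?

Shelving is the costly call, so we should ask whether a real suppressor could look like wild type in these leaves. An unstable protein would show on the blots, and taking discs before collapse keeps dying tissue from confusing that reading. Leaf variation is covered by the internal controls and blind scoring. An allele affecting only SLH1 signalling or one effector response should emerge from the separate combinations.

Dose is more troubling. To come through our screen, an allele only had to weaken native RPS4 enough for an slh1 plant to grow. We would be asking it to fail when driven by 35S, at an endpoint that saturates. A protein with a fraction of normal activity could accumulate well and collapse the patch by day three, meeting our rule for a passenger exactly. Excess RPS4 can also kill tobacco cells by itself, although coexpressed RRS1 should restrain that. We cannot say how many alleles would be masked, but partial loss of function is quite plausible for missense changes.

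The screen itself also argues against shelving readily. RPS4 is the signalling partner of RRS1, and nine hits there, if independent, are far more than we would expect by chance. Most are probably causal. Lowering expression should expose some weak alleles, but even then tobacco cell death need not track stunting in Arabidopsis.

We should build the nine constructs and run the planned combinations, but infiltrate RPS4 at the usual density and at fivefold and twenty-five-fold dilutions, holding partners and total bacteria constant. Each mutant gets compared with wild type on the same leaf at the lowest dose where wild type reliably kills. Defective alleles go forward first. Those that still look normal stay unresolved, and we shelve one only if suppression segregates away from it in a backcross to slh1.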